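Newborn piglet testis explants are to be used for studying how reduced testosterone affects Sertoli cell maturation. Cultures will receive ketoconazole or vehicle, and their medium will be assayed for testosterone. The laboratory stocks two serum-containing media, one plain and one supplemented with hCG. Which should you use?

1. Pilot both. Ketoconazole lowers testosterone in serum-fed human fetal testis explants without hCG, but scant evidence suggests hCG can hide this. Labs' results conflict, and in piglets it is only a risk.
2. Run replicate vehicle and drug fragments in each medium from at least three animals, since individuals vary.
3. Assay early and late collections separately, because pooling hides fading controls.
4. Compare percentage suppression against matched controls, since baselines may differ.
5. Keep hCG if suppression holds up. Choose plain medium if suppression is stronger there and controls remain productive.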